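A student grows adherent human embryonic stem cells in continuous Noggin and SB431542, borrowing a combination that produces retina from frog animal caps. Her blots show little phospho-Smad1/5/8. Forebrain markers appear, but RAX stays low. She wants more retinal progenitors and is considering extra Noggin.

**Why might extra Noggin disappoint?** Sustained BMP and Activin/Nodal blockade promotes retina in frog caps but can repress eye-field genes in her cells.

**Does using one inhibitor guarantee selectivity?** No. In caps, truncated type II BMP receptor can suppress Smad2 before fully blocking BMP, and Noggin also affects both. She should titrate Noggin alone against phospho-Smad1/5/8 and phospho-Smad2, stopping before the latter drops. A selective dose may not exist.

**Which experiment matters most?** She should compare eye-field expression and retina formation with and without SB431542. Evidence is limited and inconsistent, so her own line needs testing.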